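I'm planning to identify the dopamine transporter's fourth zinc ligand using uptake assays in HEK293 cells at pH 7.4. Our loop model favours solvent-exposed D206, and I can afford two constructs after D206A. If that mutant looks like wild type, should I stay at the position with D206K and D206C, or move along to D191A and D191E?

Consider what a positive result would mean after simple removal had done nothing. Swapping in a different functional group can create an effect, so it needn't reveal any job performed by the original.

Lysine can act through space, and cysteine can offer zinc a new contact. Either could shift your IC50 severalfold whether or not D206 coordinates, and you would have spent your budget apparently confirming a probable false positive.

Choose D191. Some sites do function with a ligand missing, but an unchanged D206A is good reason to question the model, and modest D206K or D206C effects wouldn't restore it. The zinc-bound cryo-EM structure also favours D191. Results differ among groups, so inspect both distances yourself, confirm surface expression, and compare the mutants from submicromolar to millimolar zinc. Until you have contrary structural evidence, report a silent D206A as leaving that contact in doubt.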